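Detergent extraction is meant to reveal whether the protein lining of a worm's nuclei has loosened for meiosis, since loosened lamin washes away. However, lamin missing some phosphorylation sites can wash away normally while failing to redistribute inside intact nuclei. The phosphorylation that remains may be sufficient for the easier task.

Immunologists studying competition between B cells face a related limit. A protein bearing many copies of a chemical label gives label-binding cells such a lead that a mutation can scarcely extend it. Fewer copies restore the contest. Both readouts run out of range while the biology is still varying.

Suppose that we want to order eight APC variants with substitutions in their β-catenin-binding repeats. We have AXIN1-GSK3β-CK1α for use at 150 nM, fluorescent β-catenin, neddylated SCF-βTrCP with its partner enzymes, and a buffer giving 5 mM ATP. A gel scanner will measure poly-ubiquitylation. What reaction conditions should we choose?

We are seeking graded defects in a vigorous reaction, which may likewise have little range left. The substitutions are counterparts of the partial lamin mutant, and the kinases give a head start like the heavily labelled protein. At full activity, AXIN1 complex alone produces so much ubiquitylation that damaging substitutions could appear harmless.

Choose conditions in which GSK3 is partly inhibited. Here this preferentially lowers the no-APC signal, enlarging APC's effect to about sixfold. Begin near 5 µM CHIR-99021 and 30 minutes, refine the dose using wild type and no APC, and then apply it to every tube. With f as the fraction of β-catenin poly-ubiquitylated, rank the variants by [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].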